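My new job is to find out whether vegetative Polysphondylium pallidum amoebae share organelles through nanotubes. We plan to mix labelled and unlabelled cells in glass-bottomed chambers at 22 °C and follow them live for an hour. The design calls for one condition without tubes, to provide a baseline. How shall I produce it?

My instinct is to copy an actin inhibitor from a mammalian protocol. But then I'd be importing two claims, that the drug disrupts a polymer and that the structure falls with it. The first can hold in a new organism while the second fails, perhaps because a different polymer serves instead.

That failure occurs in a relative, Dictyostelium discoideum. There, 10 µM latrunculin B gives around 25 times as many tubes, possibly supported by microtubules, and 5 µM latrunculin A also allows them. If Polysphondylium behaves likewise, my baseline could be inflated and hide real sharing. Kinship only gives me grounds to suspect it.

My first candidate will be 50 µM cytochalasin D, which leaves no detectable tubes in Dictyostelium even with latrunculin B present. I'll pilot it against vehicle, 10 µM latrunculin B and the two drugs together, with equal DMSO, for 20–60 minutes. I'll count connections above the glass in live stacks, aiming for 1,000 cells per arm. I can adopt it if I see tubes clearly in a comparison arm and essentially none with cytochalasin. If some remain, I'll adjust dose or timing before measuring transfer.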